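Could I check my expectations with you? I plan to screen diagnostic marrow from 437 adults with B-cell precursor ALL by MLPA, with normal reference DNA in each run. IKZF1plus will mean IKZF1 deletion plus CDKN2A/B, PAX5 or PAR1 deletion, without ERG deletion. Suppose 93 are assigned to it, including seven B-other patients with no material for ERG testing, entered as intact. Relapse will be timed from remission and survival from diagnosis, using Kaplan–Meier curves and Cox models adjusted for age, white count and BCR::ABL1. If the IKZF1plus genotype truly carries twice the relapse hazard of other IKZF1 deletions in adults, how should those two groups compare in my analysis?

The IKZF1plus group should relapse earlier and more often, with an adjusted hazard ratio near 2 against other IKZF1 deletions. If 60% of the comparison group remained relapse-free at a given time, about 36% of otherwise similar IKZF1plus patients would. Overall survival should also be worse, though probably by less, since salvage treatment and non-relapse deaths affect it too.

The part I pause over is the seven patients entered as ERG-intact, because ERG deletions cluster in B-other disease and any carriers belong in your comparison group. But these deletions are uncommon in adults, so I'd expect perhaps one of the seven to have one. Even if all seven were misassigned and had the comparison group's risk, 86 of 93 would still be correct, and the ratio would slip only to roughly 1.9. That leaves the conclusion intact.

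As for precision, supposing about 90 relapses across two similarly sized groups, the 95% interval would run from roughly 1.3 to 3, so you would probably detect the difference.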